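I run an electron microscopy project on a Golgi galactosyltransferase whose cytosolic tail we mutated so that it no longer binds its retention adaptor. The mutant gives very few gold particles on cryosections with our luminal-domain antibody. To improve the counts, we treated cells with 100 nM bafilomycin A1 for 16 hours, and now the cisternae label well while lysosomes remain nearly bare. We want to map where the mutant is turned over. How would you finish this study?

Add fractionation before counting more grids. Your treatment may have held the mutant in the cisternae, since bafilomycin neutralizes the Golgi too and seems to hinder departure. That explanation comes from localization rather than transport rates, but it means your gold cannot establish the normal destination. Without the drug, lysosomes may simply destroy your luminal epitope.

1. Tag the cytosolic tail of both variants, confirming unchanged behavior, so that you can detect leftover membrane stubs.
2. Grow each variant free of bafilomycin, with or without a 24-hour treatment of E64d, leupeptin and pepstatin A.
3. Recover lysosomes magnetically from detergent-free postnuclear supernatants after a day of dextran-coated magnetite uptake and a day of chase. Test for contaminating Golgi and endoplasmic reticulum.
4. Immunoblot for intact enzyme and small fragments, exposing generously and correcting for LAMP2 recovery.

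Give most attention to the paired lanes. Digestion can push the mutant below wild-type levels, whereas preferential recovery with protease inhibitors argues that it arrived. Blank lanes would not prove that it went elsewhere.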